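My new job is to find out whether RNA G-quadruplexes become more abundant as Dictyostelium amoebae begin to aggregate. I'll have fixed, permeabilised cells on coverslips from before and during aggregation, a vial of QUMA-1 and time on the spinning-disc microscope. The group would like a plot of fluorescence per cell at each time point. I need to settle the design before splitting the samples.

I can't assume brightness means RNA. Much of QUMA-1's signal in fixed Plasmodium falciparum looks nuclear and is DNase-sensitive, despite its RNA selectivity in human cells. Each time point therefore gets DNase, RNase and buffer-only coverslips, stained afterwards and imaged identically.

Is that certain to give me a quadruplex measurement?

No. It tests whether my signal depends on RNA, without proving its structure. The parasite evidence is limited and qualitative, and may not apply to amoebae. I'll confirm DNA digestion with DAPI and plot only RNase-sensitive, DNase-resistant fluorescence as candidate quadruplex signal.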